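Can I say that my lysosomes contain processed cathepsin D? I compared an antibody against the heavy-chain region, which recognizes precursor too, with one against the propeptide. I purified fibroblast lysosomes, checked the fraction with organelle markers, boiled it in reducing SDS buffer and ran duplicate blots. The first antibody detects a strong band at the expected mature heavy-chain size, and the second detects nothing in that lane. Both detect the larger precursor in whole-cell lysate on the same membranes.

Yes, that is the right reading.

A missing propeptide signal is ambiguous when you stain fixed cells, where folding or a binding partner may keep the antibody away from an intact precursor. In that setting, you would need to stain cells without detectable processed protein before assigning a form.

Your lysosomes were boiled in reducing SDS buffer, which unfolds the protein and separates it from its partners. The precursor band in the lysate shows that the propeptide antibody works under those conditions. You also have positive evidence of cleavage, because the lysosomal band runs at the smaller, mature size. No additional masking control is needed.

Present the two blots side by side with size standards, the lysate lane and your organelle markers. If you want numbers, use unsaturated exposures of the heavy-chain blot, subtract local background, and divide the mature band's intensity by the sum of all cathepsin D bands in that lane. Repeat with independent preparations as usual, and report that the lysosomal fraction contains processed cathepsin D with no detectable precursor.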